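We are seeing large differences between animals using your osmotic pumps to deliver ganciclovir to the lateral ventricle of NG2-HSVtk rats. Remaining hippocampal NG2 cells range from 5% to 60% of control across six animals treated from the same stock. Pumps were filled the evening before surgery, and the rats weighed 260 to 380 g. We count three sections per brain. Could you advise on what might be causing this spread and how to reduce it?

The likeliest cause is variable cannula placement, particularly if one set of coordinates was used across 260 to 380 g. I would check the following in order:

1. Trace each cannula track in your existing sections. If poorly depleted animals have tips outside the ventricle, narrow the weight range to about 30 g and confirm coordinates with dye. A usual starting point is 0.8 mm posterior, 1.5 mm lateral and 3.5 to 4 mm below the skull.
2. Recount using six to eight evenly spaced sections, blind, with hemispheres separate. Depletion can fall with distance from the ventricle, so three sections may exaggerate differences.
3. Check for interrupted delivery. Measure residual pump volume and inspect for kinks, loose joints and crystals. Filling the evening before is fine, provided pumps are primed in sterile saline at 37°C for the time specified for the model. Confirm a complete fill by weighing, and fill the catheter without bubbles.
4. Compare pump start, stop and perfusion times, and keep the intervals fixed. Surviving NG2 cells repopulate within days. During infusion, those dividing to replace lost neighbours become vulnerable too, so counts can fall steeply and vary widely mid-decline. At 10 mg/ml and 1 μl/h, depletion can be nearly complete in two days. This speed doesn't hold everywhere, so check with a short time course.

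If placement and delivery prove sound, check transgene zygosity and expression, then pilot a longer infusion or bilateral hippocampal cannulas. Injecting dye through the cut catheter just before perfusion gives you an objective exclusion criterion for future animals.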